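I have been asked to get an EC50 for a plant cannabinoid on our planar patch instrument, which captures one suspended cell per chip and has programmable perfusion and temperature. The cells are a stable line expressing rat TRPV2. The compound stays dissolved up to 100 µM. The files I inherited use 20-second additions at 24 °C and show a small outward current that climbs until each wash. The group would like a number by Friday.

The current is still climbing when the wash arrives, so these amplitudes depend on exposure time. I cannot speed things up with more compound, because it will precipitate. A heat pulse will sensitize rat TRPV2 and enlarge the response, but back at room temperature it may still be rising minutes later. I need both heat priming and a warm recording.

First I will check that the chip and heater can deliver the temperatures below at the cell. If they cannot, I will move to the manual rig.

1. I will use calcium-free solutions, with 5 mM EGTA outside and 10 mM inside, and a fresh chip and previously unheated cell for each run.
2. After gaining whole-cell access at 25 °C, I will hold at −70 mV without agonist and heat once to about 60 °C at 5 °C/s. Inward current should activate steeply near 55 °C.
3. I will cool to 42 °C, below the heat activation threshold, and stay there throughout.
4. From a holding potential of 0 mV, I will ramp from −100 to +100 mV at 0.4 V/s every second until the baseline is stable.
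5. I will add 10, 30, 60 and 100 µM, advancing only at a plateau, and insert concentrations where the response changes most.
6. I will subtract the primed warm baseline and fit I = Imax/[1 + (EC50/c)^h] separately at −100 and +100 mV, with c the concentration and h the Hill coefficient.

Vehicle runs and parental cells will get identical heating, since a loosening seal could resemble a response. This approach rests on one agonist and few cells, so I must verify the plateaus myself. Friday's number will be an apparent EC50 for heat-primed channels at 42 °C. If the curve still rises steeply at 100 µM, I will call it unresolved.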